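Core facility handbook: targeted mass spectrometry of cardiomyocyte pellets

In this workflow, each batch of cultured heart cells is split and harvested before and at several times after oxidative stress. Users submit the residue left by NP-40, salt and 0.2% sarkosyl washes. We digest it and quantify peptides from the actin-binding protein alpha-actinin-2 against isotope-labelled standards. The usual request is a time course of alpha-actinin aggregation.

1. Add actin peptides to the target list. The submitted residue may hold myofibrils with normally bound alpha-actinin, which yields the same peptides as aggregates. If stress releases this large pool, the curve can fall while aggregation rises.
2. Develop a harsher extraction on spare cells. Work cold through 0.5% Triton, 1.6 M sucrose, overnight 1 M NaCl with DNase I, and 0.5% sarkosyl. Changing only the last wash may be insufficient.
3. Require actin to fall to blank levels while a known aggregate remains measurable. Aggregate recovery alone would also pass a preparation full of myofibrils. Wash harder if actin persists, and more gently if the aggregate disappears.
4. Measure whole lysate and both pellets at every time point, and plot aggregation from the harsher pellet. Opposing trends are not established for most proteins, so this comparison checks yours. Expect to lose some true aggregate.
5. If only the original residues exist, describe a decline as possible loss of cytoskeletal binding. State that aggregation is undetermined and could have risen.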